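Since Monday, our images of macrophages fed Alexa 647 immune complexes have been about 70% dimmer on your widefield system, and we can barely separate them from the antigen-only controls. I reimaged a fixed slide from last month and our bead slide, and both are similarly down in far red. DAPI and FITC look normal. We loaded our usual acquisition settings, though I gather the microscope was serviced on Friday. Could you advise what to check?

The service probably altered the far-red light path, since your beads are dim too and the other channels are normal. Your samples are probably fine. Using the beads at a fixed exposure, check these in order:

- Confirm that your saved settings still select the Cy5 cube and emission filter, as positions may have changed. Try selecting them manually.
- Check the red LED's power and any attenuation applied to that channel.
- Ask us to inspect the filter seating and measure red excitation at the objective. Low power implicates the source or excitation optics, while normal power points to the emission side.

Please send us the before and after bead images so we can recall the engineer if needed. Meanwhile, keep fixed samples dark at 4°C for reimaging, and avoid comparing far-red intensities across the service date.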